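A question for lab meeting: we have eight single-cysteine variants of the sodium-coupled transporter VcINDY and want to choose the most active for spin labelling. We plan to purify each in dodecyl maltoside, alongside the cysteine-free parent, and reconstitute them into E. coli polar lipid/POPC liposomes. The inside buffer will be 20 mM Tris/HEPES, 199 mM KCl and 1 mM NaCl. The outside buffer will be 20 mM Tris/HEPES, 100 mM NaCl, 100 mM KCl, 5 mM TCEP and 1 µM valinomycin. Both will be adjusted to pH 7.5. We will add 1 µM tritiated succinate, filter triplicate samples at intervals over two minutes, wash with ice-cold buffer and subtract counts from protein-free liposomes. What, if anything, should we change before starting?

The buffers provide a hundredfold inward sodium gradient and are nearly balanced osmotically. With valinomycin, the potassium gradient should hold the interior near minus 18 millivolts, preventing charge buildup as sodium and succinate enter. Micromolar succinate, rapid filtration and protein-free blanks all suit VcINDY, so at first sight the experiment could run as written.

If it nevertheless produced weak uptake and an unreliable winner, I would look first at what else the binding site encounters. TCEP is there to keep cysteines reduced, but at pH 7.5 it is also a small molecule carrying three carboxylates, present in five-thousandfold excess over succinate. VcINDY recognises dicarboxylates and can interact weakly with citrate. Even millimolar affinity for TCEP could therefore suppress uptake appreciably.

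Its arms are longer and its shape bulkier than succinate, so it may not fit, and inhibition is only a risk. Equal inhibition would also preserve the ranking. However, substitutions that alter binding or conformational balance could change sensitivity, and neither the parent nor empty liposomes would expose the problem when everything contains TCEP. Meanwhile, the reductant offers little during a two-minute assay, because previously reduced cysteines should mostly stay reduced for that long.

The other concerns seem smaller. Acidification by TCEP hydrochloride is dealt with by adjusting the pH. Uptake may curve within two minutes, but the time course allows the early slope to be used. Unequal reconstitution matters more, since a variant that incorporates well could appear more active than it is, so rates need to be expressed per amount of incorporated protein.

I would keep TCEP during purification, remove it when exchanging the proteoliposomes into their final buffer, and omit it from the outside solution. I would then rank initial rates, with one precaution, which is to measure incorporated protein on a gel, and one check, which is to run the parent with and without 5 mM TCEP. I am unsure whether TCEP actually inhibits, but fairly confident that omitting it costs little and that the remaining design is sound.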